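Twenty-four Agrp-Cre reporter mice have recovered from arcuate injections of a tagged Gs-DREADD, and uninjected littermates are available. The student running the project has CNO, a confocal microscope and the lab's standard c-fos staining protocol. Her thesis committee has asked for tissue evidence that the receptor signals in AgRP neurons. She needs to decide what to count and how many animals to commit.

Count cells containing phosphorylated CREB (pCREB), and calculate the group size from that endpoint. The design follows from how a nucleus becomes positive.

CNO activates the receptor, Gs raises cAMP, and protein kinase A phosphorylates CREB. Producing c-fos additionally requires transcription and translation, which CREB phosphorylation does not ensure. In AgRP neurons, Gs can raise pCREB and cause days of feeding without detectable c-fos induction. Gq depolarizes the cells and induces c-fos without detectably raising pCREB. She should therefore expect a c-fos difference near zero, possibly tens of percentage points below a Gq-based estimate, and exclude no mouse for lacking it.

Neighbouring cells also contain CREB, so the count must be restricted to labelled neurons. Each mouse contributes P = 100 × (reporter cells with pCREB) / (total reporter cells). The receptor's tag needs immunostaining, since levels too low to fluoresce visibly can still signal.

Hunger also increases P. She should therefore use freely fed mice early in the light phase, perfusing two hours after 1 mg/kg intraperitoneal CNO. Receptor mice given saline establish the baseline, and reporter-only mice given CNO reveal drug effects. A separate 20-hour fast tests the pCREB stain, while a Gq group tests the c-fos stain.

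Next, P varies between mice with standard deviation σ, so a difference between two groups of n has standard error σ√(2/n). For 80% power at two-sided α = 0.05, the true difference Δ must be about 2.8 standard errors. Rearranging and adding a small-sample correction gives n ≈ 16(σ/Δ)² + 1, with both inputs taken from a pilot.

Real signalling should also have consequences. She can look for Agrp mRNA to more than double and Klf4 to rise by about half at two hours, and follow feeding for 72 hours in other mice.

Because the staining evidence is slight, her pilot should include both markers. Claiming no c-fos change requires a confidence interval inside a predefined margin.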